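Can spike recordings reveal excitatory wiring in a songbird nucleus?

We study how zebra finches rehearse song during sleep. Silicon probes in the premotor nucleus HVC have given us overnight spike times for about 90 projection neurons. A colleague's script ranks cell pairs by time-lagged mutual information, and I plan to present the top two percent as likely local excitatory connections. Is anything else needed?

Yes, you need each relationship's sign. A neuron followed reliably by another's silence also scores highly, and such pairs are often unconnected. Calculate the lagged correlations, report what fraction of your leaders are negative, and rank only positive pairs. Expect little benefit if that fraction is small.

HVC timing can be precise. If delays also differ, search across lags with approximately 1 ms bins before dropping anything, and use each pair's cross-correlation peak for its sign, since other lags can misrepresent excitation. Filtering has only simulation support, and this combination is untested, so try both on simulated finch-like activity.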